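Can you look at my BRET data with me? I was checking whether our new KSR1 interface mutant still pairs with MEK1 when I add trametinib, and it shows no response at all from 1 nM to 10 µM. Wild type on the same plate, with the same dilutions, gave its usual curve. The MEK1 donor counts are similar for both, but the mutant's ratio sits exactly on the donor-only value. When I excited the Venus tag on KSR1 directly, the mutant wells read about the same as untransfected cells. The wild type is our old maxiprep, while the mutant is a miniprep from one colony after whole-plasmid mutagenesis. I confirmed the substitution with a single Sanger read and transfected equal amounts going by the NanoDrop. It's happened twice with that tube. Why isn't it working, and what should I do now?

Your mutant's Venus fusion isn't detectably expressed, so these data can't yet tell you about MEK1 binding.

- Most likely, the clone picked up a frameshift, stop or deletion during mutagenesis, outside your Sanger read. Send it for whole-plasmid sequencing with two or three other colonies.
- Alternatively, the miniprep is poor, since RNA inflates NanoDrop readings. Normal donor counts argue against general transfection failure. Run uncut and digested DNA beside wild type today to check amount and size.

Make a transfection-grade prep of a verified clone, and confirm that Venus fluorescence approaches wild type before repeating the titration. If every clone is faulty, subclone the mutated fragment into your wild-type backbone. If verified DNA still gives no fluorescence, blot with anti-GFP, as the substitution may destabilize KSR1.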